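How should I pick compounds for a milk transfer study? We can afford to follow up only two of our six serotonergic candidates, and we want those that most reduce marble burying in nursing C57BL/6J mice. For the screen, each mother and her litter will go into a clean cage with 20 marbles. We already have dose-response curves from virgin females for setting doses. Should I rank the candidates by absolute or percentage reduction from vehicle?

Test each mother without her litter, keeping the pups warm and out of earshot for a fixed period. With pups present, even in a clean cage, controls bury about one marble, so either ranking would mostly sort noise. Confirm that separated vehicle dams score well above that, then rank by vehicle mean minus treated mean, with confidence intervals, excluding sedating doses. Pilot the doses in lactating mice as well. Limited evidence suggests that repeated low-dose citalopram can nearly eliminate burying in separated dams without affecting virgins, so your curves could mislead you.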